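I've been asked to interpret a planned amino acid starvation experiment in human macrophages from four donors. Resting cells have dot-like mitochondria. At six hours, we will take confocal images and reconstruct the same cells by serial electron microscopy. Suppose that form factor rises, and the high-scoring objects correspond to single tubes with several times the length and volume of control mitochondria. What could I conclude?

A shape score is standing in for a structure here, which makes me ask what else could earn that score. In gas detectors that map radioactive particles, dust and air pockets make convincing hotspots, probably by electrical discharge. Round mitochondria have mimics of their own: form factor can climb as they fragment, probably because buds make them less circular, and this gets mistaken for elongation.

That mistake requires the outline to be my only evidence of what an object is. Here I would have the membranes and full dimensions of the very objects scored. Neither a budding dot nor a heap of fragments is one continuous tube of several times the original volume.

I can therefore take the rise at face value. I would conclude that starvation elongates the mitochondria, and report form factor by donor as planned.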